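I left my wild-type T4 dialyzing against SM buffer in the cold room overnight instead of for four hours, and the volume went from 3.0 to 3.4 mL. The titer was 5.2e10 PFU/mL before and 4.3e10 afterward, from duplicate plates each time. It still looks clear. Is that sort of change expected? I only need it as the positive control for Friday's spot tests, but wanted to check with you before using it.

Yes, that's expected, and the stock is fine to use on Friday. T4 is very stable in cold SM, and overnight dialysis is routine.

A small volume increase is normal when the sample starts with more dissolved material than the buffer, and that dilution explains most of your titer change. You had 1.56e11 PFU in total before and 1.46e11 afterward, which is about 94% recovery. The difference is well within the scatter of duplicate plates, so there's no need to titer it again.

For the spot tests:

1. Keep the stock in a sterile, tightly capped tube at 4 °C, away from light, and don't freeze it.
2. On Friday, make fresh tenfold dilutions in SM down to 1e-8, changing tips at each step.
3. Spot 5 to 10 µL of each on a susceptible host such as E. coli B, alongside a spot of SM alone. Let the spots dry before inverting the plates so that they don't run together, and incubate overnight at 37 °C.

With 10 µL spots, expect complete clearing through about 1e-4, roughly 40 plaques at 1e-7 and a handful at 1e-8.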